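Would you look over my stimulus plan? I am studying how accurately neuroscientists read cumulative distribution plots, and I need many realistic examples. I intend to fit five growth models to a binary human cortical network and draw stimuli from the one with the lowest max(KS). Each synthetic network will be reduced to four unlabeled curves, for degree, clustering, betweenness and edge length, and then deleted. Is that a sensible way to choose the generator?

Yes. That score misleads when it is taken to show that a model reproduces the brain's wiring, because human cortical models can score well with hubs and long connections in the wrong places. Your viewers see only the four curves, which look the same whichever regions supply the values. Agreement between those curves is exactly what max(KS) measures.

For each candidate, find the largest vertical gap between the synthetic and real cumulative curves on each of the four measures, and keep the biggest. Make your stimuli with the model for which that number is smallest.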